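A membrane biochemist would naturally assume that two strains whose protein resists cold detergent equally have equally firm lipid raft association. My reading today says otherwise. Even feeble association survives cold extraction, and the difference only appears at an intermediate temperature, where weak association fails and normal association holds.

What I take from this is that a test with a low pass mark can't distinguish barely enough from plenty.

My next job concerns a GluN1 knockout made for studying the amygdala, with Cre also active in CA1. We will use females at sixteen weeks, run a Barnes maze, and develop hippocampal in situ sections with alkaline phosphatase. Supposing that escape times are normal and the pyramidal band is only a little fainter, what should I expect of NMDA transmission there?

My instinct is to equate nearly normal results with nearly normal function, but that fails whenever partial function earns a full score. The purple band could be my cold extraction, with the surviving neurons, like the weakened association, supplying enough to pass. They probably obscure their empty neighbours, and may carry the maze too. I would then predict too much receptor function and overlook a hippocampal contribution to the phenotype.

So I should be ready for substantial mosaic deletion. Roughly half the neurons can lack NMDA currents under these appearances, although the evidence is too slight to forecast our fraction. Nor would a gentler stain settle it, since I need to know which cells have working receptors.

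I'll record CA1 neurons from several sixteen-week-old knockouts and floxed controls, near −77 mV, magnesium-free, with 15 µM glycine and GABA blockers. Slow events that persist in 20 µM NBQX and vanish in 50 µM D-AP5 will mark a positive cell, and fast events alone a negative one. I'll report negatives over cells tested, because averaged currents couldn't distinguish mosaic loss from uniform weakening.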